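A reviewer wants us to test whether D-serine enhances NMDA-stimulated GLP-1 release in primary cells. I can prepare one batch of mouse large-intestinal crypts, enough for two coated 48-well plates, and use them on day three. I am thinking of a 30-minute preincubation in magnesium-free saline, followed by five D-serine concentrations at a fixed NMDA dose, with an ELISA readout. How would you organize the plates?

Set aside some wells to use first, because established crypts can peel off rapidly in saline lacking Mg²⁺. You could lose the batch before adding any D-serine.

Divide those wells among warm medium, saline without Mg²⁺, and saline with 1.2 mM MgCl₂. Give both saline groups the whole schedule, preincubation included, matching their temperature, pH and washes. Score attached crypts in marked fields at each end.

When both groups stay put and viability and secretion are sound, your design stands. When both shed more than the medium wells, revisit warmth, pH, coating and washing, then retest. When shedding is confined to the Mg²⁺-free group, try 1.2 mM at every stage and use further spares for 0.6, 0.3 and 0.1 mM, as a safe minimum has not been established.

Tell the reviewer that any retained Mg²⁺ may suppress responses, so a flat curve would not exclude functional receptors. GLUTag cells tolerate omission but would not meet a request for primary cells. Run your dose series at the lowest level that leaves attachment, viability and basal output intact.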